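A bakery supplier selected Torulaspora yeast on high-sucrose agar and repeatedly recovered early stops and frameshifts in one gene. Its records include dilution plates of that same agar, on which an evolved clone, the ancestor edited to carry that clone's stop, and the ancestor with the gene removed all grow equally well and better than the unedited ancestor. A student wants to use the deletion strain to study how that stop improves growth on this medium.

**When can a deletion mislead?** It can mislead when complete loss is merely inferred from disruptive-looking mutations. Those alleles may retain function, and a deletion can even have the opposite effect under selection.

**Does that concern apply here?** It does not. The exact stop was rebuilt in the ancestor, and it matches both the evolved clone and the deletion on the selecting medium.

**How should the student proceed?** She should use the deletion as planned, comparing it with the ancestor on high-sucrose and ordinary agar.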